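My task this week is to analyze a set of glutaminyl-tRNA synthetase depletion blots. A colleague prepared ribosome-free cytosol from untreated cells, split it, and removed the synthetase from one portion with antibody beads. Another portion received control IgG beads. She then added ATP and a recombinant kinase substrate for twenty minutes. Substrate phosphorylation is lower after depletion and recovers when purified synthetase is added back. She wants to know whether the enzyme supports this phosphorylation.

The extract has no ribosomes, and the synthetase was removed after the cells were broken. Neither portion is making protein, and both began with the same supply.

I would worry about translation if living cells had spent days without the enzyme. Synthesis can then fall severely behind normal phospho-eIF2α and REDD1 bands, so I would have to measure incorporation and imitate any deficit with inhibitors over the same period. Here there is no synthesis to lose. Labeling would have nothing to detect, and cycloheximide would have nothing to inhibit.

The ordinary depletion and add-back analysis will do. I'll verify removal of the synthetase, divide phosphorylated substrate by total substrate in each lane, and compare the depleted and restored portions with the IgG control from the same extract. Independent extract preparations will be my replicates. I'll also check that the add-back is near the original concentration.

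Recovery with purified enzyme argues against the beads merely having carried off the kinase. If the quantification holds, I'll report that the synthetase supports this phosphorylation in cytosolic extract, leaving open whether it acts directly.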